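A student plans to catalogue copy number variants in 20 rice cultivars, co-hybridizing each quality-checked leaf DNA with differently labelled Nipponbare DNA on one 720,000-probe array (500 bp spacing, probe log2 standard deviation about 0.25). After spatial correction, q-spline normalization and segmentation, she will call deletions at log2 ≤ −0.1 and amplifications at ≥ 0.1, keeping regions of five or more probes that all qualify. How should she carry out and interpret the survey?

A threshold of 0.1 is only 0.4 standard deviations, so an unchanged probe exceeds it in a given direction about 34% of the time. Five consecutive probes do so about 0.5% of the time, giving roughly 4,000–5,000 chance runs per array, counting both directions. Segmentation will reject many, but sequence-dependent dye bias can survive normalization, produce convincing segments and recur across cultivars.

She should therefore add dye swaps, use Nipponbare self-hybridizations to measure false calls, and tighten the thresholds, starting near ±0.5 for segment means. She should confirm a sample by quantitative PCR. As planned, the survey yields only candidates, and many weak calls are likely to be false.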